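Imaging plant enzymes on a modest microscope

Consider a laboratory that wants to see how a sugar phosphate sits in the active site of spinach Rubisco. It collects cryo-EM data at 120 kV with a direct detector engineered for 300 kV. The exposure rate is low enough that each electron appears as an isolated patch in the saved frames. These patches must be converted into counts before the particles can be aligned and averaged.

The right conversion depends on the area of the patch. After gain correction and thresholding, count the connected pixels in each one. A patch of one to four pixels belongs at its sub-pixel, intensity-weighted centroid. A larger patch of N pixels should keep its outline, with a value of 1/N in every pixel. Each electron thus still contributes a total of one.

Large patches need this treatment because they often contain a bright pixel near the point of entry and a weak trail, thought to result from backscattering. A centroid is drawn along the trail, and an unweighted geometric centre fares even worse. Among single positions, the brightest pixel is clearly preferable. Uniform sharing outperforms all three, since it avoids recording a poorly located electron as a sharp spike.

The five-pixel boundary and this ordering have not been established across detector models. To test them, reconstruct each size class from equal numbers of events with the same particles and alignments, and look for a sharp decline in half-map correlation. Once the rule is settled, process the recounted movies from motion correction onward.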